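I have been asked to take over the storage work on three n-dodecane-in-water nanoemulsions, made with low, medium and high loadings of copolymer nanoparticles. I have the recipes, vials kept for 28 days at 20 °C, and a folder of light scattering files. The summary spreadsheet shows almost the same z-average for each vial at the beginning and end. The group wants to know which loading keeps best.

I can't rank them on this spreadsheet. Dodecane ripens, and a level z-average can conceal a widening distribution or even a second population. I need the droplets separated by size, so I'll remake all three and book analytical centrifugation for day zero and each following week. I'll superimpose the volume-weighted cumulative curves and rank by changes in width first, then mean and coarse tail, counting only differences beyond replicate scatter. Today I can pull the polydispersities from the folder, where a clear rise would already signal broadening. For now, I won't call any loading stable.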